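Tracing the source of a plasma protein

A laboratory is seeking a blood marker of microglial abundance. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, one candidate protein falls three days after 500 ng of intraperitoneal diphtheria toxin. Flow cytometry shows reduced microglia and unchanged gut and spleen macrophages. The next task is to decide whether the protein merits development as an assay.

Such counts arise because toxin kills receptor-bearing cells wherever it reaches them, while investigators see only the organs they collect. Adult lung interstitial macrophages express Tmem119 and Cx3cr1 and succumb to roughly tenfold less toxin than microglia, so their loss could explain the fall. That ratio is approximate and needs checking locally. Consult a whole-body expression atlas and collect organs with cells expressing both genes, always including lung. Measure cell numbers and protein 1, 3 and 7 days after 0, 50, 150 or 500 ng. If the protein falls while microglia remain intact, it cannot report microglial abundance alone.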